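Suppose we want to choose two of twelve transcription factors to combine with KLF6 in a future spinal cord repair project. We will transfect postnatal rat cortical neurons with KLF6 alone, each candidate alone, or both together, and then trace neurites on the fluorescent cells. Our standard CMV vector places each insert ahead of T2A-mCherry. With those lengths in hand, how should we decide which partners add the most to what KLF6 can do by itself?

Look at where KLF6 sits: upstream of T2A-mCherry. In transfected rat cortical neurons, that construct promotes less growth than untagged KLF6 and can look inactive. The untagged gene adds roughly a third to neurite length. Expect the linked version to lose most of that, although there is little evidence behind that estimate. Nobody knows the cause, or even whether there is less protein or less effective protein.

Every partner will be judged against KLF6 alone, so our whole ranking would rest on a weakened reference. Here is how we avoid that.

First, express untagged, wildtype KLF6 from the CMV backbone, and leave the candidates untagged too. KLF6 needs no VP16 domain.

Second, put EGFP on its own plasmid. Mix reporter, KLF6 and candidate at 1:4:4, and expect about 80% of green cells to express both test genes.

Third, wherever a test gene is left out, fill its share with an inert gene such as EBFP in the same backbone. Total DNA then stays constant, including in the control with neither gene.

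Fourth, dissociate the neurons at postnatal day 7, because KLF6's gain is clear at that age and not at day 3. Culture them for two to three days, immunostain to confirm elevated KLF6 in green neurons, and trace.

You might object that the relative VP16-KLF7 is reported to promote regeneration with 2A-mCherry attached. That doesn't tell us whether it matches its own unlinked form, much less whether our genes will. To keep any linked construct, run it beside its untagged version and the inert control, marked as you would really use them. It must beat the control and match the untagged gene with adequate precision. If neither beats the control, you have learned nothing about the linkage, so check expression and the assay.

For this project, we will rank untagged pairs by how far they exceed untagged KLF6 alone.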